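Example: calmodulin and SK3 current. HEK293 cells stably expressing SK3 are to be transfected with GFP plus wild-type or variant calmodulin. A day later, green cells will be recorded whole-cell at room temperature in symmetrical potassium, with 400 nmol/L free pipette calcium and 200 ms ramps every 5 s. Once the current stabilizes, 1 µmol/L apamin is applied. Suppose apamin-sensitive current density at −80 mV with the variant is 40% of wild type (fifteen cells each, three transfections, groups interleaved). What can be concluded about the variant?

Let's follow one cell. For a day it makes introduced calmodulin alongside its own, and both compete for SK3 channels as these assemble and turn over. Then we cool it, bathe it in high potassium and break in. Over the next few minutes, the pipette sets calcium to 400 nmol/L and the channels open. Free calmodulin slowly diffuses away, but channel-associated calmodulin is bound constitutively, so we should still be measuring largely the complexes that the cell built.

Could the current run down while we wait? It can, as cytosolic factors wash out, and any loss during apamin application would count as block. But to create our result, variant cells would need to lose 60% of their current relative to wild type before reaching a stable plateau. Both groups experience the same solutions and protocol, interleaved, and this much apamin acts quickly. Such a large selective loss is unlikely and would be conspicuous in the ramps that we already collect every five seconds.

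The cell also sits on the steep part of SK3's calcium response. A modest loss of calcium sensitivity could therefore give this reduction, as could fewer surface channels.

We can conclude that the variant supports about 60% less SK3 current than wild-type calmodulin at this calcium level, despite endogenous calmodulin being present. We cannot yet assign that to gating, trafficking or calmodulin abundance. Saturating calcium and expression measurements would help separate those, and a GFP-only group would show whether the variant suppresses current below baseline, as a dominant negative would.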